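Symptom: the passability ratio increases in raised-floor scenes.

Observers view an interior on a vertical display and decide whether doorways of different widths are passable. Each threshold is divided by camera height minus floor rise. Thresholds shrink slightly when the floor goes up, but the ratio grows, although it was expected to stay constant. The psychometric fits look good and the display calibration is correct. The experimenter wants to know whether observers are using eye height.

Likely cause: Subtracting the rise from camera height is standard, but it assumes that observers see their eye level at the vanishing point. They may place it much higher or lower, and may shift it upward by roughly a quarter to a half of the floor rise. The calculated denominator then shrinks too much. No fixed correction works across scenes.

Remedy: Present every scene again with the same posture and viewing geometry, using one doorway width. Have each observer place a thin horizontal line at apparent eye level six to ten times per scene, half starting high and half low. Randomize the scenes and add a blank screen to reveal general setting bias.

Take h as the on-screen distance from that condition's doorway base to the mean setting. With simulated doorway distance D and screen distance d, calculate H = hD/d. Divide each threshold by its own H.

Check: Report the subjective and geometric ratios together, with confidence intervals for within-observer changes. Support for subjective scaling is thin, so see whether the new ratio actually levels off. Leftover drift may reflect other size cues, such as floor texture.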